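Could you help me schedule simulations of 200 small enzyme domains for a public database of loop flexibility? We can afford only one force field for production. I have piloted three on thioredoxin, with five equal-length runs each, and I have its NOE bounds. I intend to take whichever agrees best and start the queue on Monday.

Picking the lowest per-run score on one protein can exaggerate violations and ignores differences between proteins, and your whole database would inherit that choice. Schedule selection first.

Pool each force field's frames into R = [mean(distance^−p)]^(−1/p), with p = 3, or 6 for windows far exceeding the tumbling time. Average max(0, R − bound) across restraints, and check the worst for misassignments. Expand the pilot to dozens of proteins, also scoring J-couplings and hydrogen bonds. Fit mixed-effects models (force field fixed, protein random), weigh any trade-offs, and then launch production.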